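When you profile a lectin's specificity, a sugar can look inactive in both tethered-sugar and competition assays and still bind. The fucose-binding lectin PHL shows no binding to tethered galactoside in surface plasmon resonance (SPR), and free galactose competes about a thousandfold more weakly than fucose. Yet calorimetry gives both free sugars similar dissociation constants (Kd), around a millimolar. Trusting the two negatives would lead you to report a ligand as a non-binder, or to choose it as an inert control.

The assays share a blind spot. In PHL, galactose occupies pockets separate from the fucose sites, so it barely displaces a fucose reporter. These pockets also bury its anomeric oxygen, so galactose tethered at that position cannot fit.

Poor competition does not tell you which sugars are affected. Glucose and mannose compete about as poorly as galactose, but glucose binds PHL in the low millimolar range, whereas mannose really is weak. How common hidden sites are in other lectins is not established, so check whenever a claim or control depends on a free sugar not binding.

SPR competition remains a sound way to ask whether a sugar blocks the reporter's sites. For PHL's fucosylated ligands, it matches calorimetry on relative potency within about twofold, whereas haemagglutination inhibition may miss even a ligand of those sites. Tethered assays remain right for asking whether the lectin binds the tethered glycosides as presented.

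For free sugars, use isothermal titration calorimetry, which detects the galactose binding that both kinds of assay miss. One workable setup is 50 µM protein with twenty 2 µL injections of 20–50 mM sugar at 25°C. Match buffers, include the known ligand as a positive control, and subtract sugar-into-buffer heats. Adjust concentrations to finish severalfold above Kd. If binding is too weak to fit the stoichiometry, fix it at several plausible values and check that Kd barely changes. Repeat flat titrations at a second temperature, because binding can produce little heat. If both are flat, report no detectable binding over that concentration range.

Judge a candidate control by its occupancy, [sugar]/(Kd + [sugar]), at your highest working concentration. At 10 mM, a sugar with a Kd of 1 mM fills about 90% of its sites, and even one with a Kd of 50 mM fills about a sixth. Change controls if occupancy is appreciable.

Before calling a sugar a non-binder or using it as an inert control, measure its binding directly in solution.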